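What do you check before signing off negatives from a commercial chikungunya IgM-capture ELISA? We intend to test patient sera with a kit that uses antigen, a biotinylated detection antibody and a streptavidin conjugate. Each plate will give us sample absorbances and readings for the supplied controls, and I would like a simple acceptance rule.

Most people would start by comparing the supplied controls with the insert's limits. That can approve a plate incapable of finding cases. In the original Abcam kit, the positive and cutoff controls produce signal with no antigen or detection antibody present. Lots with weak detection antibody therefore pass while calling essentially all true positives negative.

The likeliest explanation is that those controls are biotinylated IgM, linking the capture antibody straight to streptavidin. Some other ingredient retaining the conjugate is a less likely alternative. You can see whether your own controls skip steps by running them beside a confirmed weak positive with everything present, without antigen, and without detection antibody. A control that stays coloured when the serum goes blank cannot monitor the missing reagent.

For routine work, put an independently confirmed chikungunya IgM serum on every plate. Also challenge each new kit or lot with several positives spanning weak to strong, since an assay can catch one serum and miss most others.

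Sign off negatives only when the lot, the independent serum and the kit controls have all passed. Otherwise, retest using a different lot or assay.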